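Bead assays measure how much growth factor a captured receptor binds. For unknown reasons, the factor FGF1 can cling to the beads themselves, making defective receptors look competent. Likewise, in single-molecule microscopy, fluorescent protein sticks to the tiny metal observation wells and gets counted as bound to its partner. In both, the equipment holds some of what is being measured.

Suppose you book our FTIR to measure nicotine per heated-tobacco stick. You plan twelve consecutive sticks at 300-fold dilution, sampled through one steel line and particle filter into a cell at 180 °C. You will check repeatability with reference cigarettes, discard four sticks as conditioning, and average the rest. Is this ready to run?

Your dilute analyte also crosses a large surface, where many weak contacts can hold it back. The line and filter correspond to the beads and wells, but you measure what escapes them, so your average risks being low. Nicotine can read lower and later with successive sticks, probably because accumulating condensate absorbs it and releases it slowly. A hot cell doesn't prevent this, and cigarettes may not reveal it.

Please keep the earliest sticks instead. Start with clean, short lines and a fresh filter, and run a pilot of at least ten sticks, plotting yield and nicotine's delay behind acetaldehyde. Retain sticks from the first onward, stopping before delay grows or yield falls. Provisionally, book time for several runs of three or four, with cleaning between them.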